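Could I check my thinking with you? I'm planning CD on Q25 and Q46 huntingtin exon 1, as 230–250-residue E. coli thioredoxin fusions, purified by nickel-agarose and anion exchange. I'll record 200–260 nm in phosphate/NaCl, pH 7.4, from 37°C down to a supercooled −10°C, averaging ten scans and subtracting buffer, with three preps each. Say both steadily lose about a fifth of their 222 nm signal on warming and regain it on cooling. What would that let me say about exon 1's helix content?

My first thought is that thioredoxin supplies nearly half the residues, so could it supply the change? Even if it contributed half to two thirds of the signal, it would have to lose roughly 30 to 40% of its own ellipticity. E. coli thioredoxin melts around 85°C and should stay folded at −10°C, so I expect only a few percent of drift. The short linker could contribute a little, but exon 1 is the likelier main source.

Next I consider the solvent. Phosphate changes pH little with temperature while liquid, and chloride mainly adds noise near 200 nm. Freezing would concentrate the salts and shift the pH, but would produce an abrupt optical disturbance, unlike this steady, reversible response.

Could the proline-rich region mimic helix melting? Losing polyproline II structure on warming generally makes 222 nm more negative, so it would tend to mask the loss I am seeing.

I would conclude that exon 1 most likely gains helix on cooling and loses it gradually and reversibly on warming, at both repeat lengths. The fifth describes the whole fusion's signal, so it gives neither exon 1's percentage helix nor the residues involved. Subtracting a matched thioredoxin-linker spectrum on a molar basis would let me estimate the amount.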